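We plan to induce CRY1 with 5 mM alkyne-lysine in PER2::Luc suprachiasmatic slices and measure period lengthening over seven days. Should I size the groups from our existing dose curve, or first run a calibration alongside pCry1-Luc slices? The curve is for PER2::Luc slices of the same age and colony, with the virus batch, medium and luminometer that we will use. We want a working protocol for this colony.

You are reusing an effect size that involves a tagged protein, and tags can change how their carriers work with other molecules. Yeast with tagged spindle motors, for example, can grow normally yet make abnormal spindles in meiosis.

For that to spoil a forecast, however, the labelling must differ between the source of the numbers and their destination. It would if you moved to pCry1-Luc, where PER2 is native and added CRY1 lengthens period up to twice as much, even working at a dose that looks inactive in PER2::Luc. The fusion is a possible reason.

You are going from PER2::Luc to PER2::Luc under matching conditions, so whatever the luciferase does is already in your curve. Skip the calibration, calculate group sizes from your own 5 mM effect and standard deviation, and go ahead.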